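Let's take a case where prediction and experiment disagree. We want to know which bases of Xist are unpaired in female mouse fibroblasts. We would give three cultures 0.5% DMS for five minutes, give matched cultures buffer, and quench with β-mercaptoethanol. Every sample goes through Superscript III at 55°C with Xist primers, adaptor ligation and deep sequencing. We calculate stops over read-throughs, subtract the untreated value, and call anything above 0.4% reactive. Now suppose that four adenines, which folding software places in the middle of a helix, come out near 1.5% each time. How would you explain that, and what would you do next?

DMS methylates adenine at N1, a position that Watson–Crick pairing shields, and the methyl group halts reverse transcriptase. The enzyme also stops unaided at stable structures and breaks in the RNA, so we might wonder whether a helix could mimic reactivity. But those stops occur in the buffer samples too, and we have subtracted them. To leave 1.5%, nearly four times our threshold, they would have to be consistently more frequent in the treated sample at the same four adenines in all three cultures. Noise in the subtraction would not repeat so faithfully.

We therefore conclude that these adenines are accessible, and most likely unpaired, in at least a substantial share of cellular Xist molecules. The disagreement is unsurprising, because folding software is unreliable for long RNAs and knows nothing of bound proteins or helicases. Next we would refold the region with the four bases constrained as unpaired, and see whether the new model also fits the neighbouring adenines and cytosines. We would then test any replacement helix with disrupting and compensatory mutations.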